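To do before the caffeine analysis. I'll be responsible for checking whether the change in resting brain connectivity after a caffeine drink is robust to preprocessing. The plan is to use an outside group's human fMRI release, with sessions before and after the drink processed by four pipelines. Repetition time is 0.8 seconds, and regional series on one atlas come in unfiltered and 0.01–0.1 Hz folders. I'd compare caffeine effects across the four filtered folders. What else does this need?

It needs evidence that "filtered" means the same thing four times. In ABIDE I it doesn't: NIAK's regional series without global signal regression are the same unfiltered data under both labels, while CCS, CPAC and DPARSF apply the band-pass. If this release has such a fault, which I have yet to find out, I could mistake a filter difference for a fragile caffeine effect.

For a few participants, in both sessions, I'll compute the maximum absolute difference between each pipeline's folders. Zero identifies an option that did nothing. Spectra calculated with the 0.8-second interval will show which files have the sharp drop above 0.1 Hz.

If only the filtered folders do, in all four pipelines, I'll carry on. Otherwise I'll confirm across participants and match: filtered everywhere if both variants are filtered, unfiltered everywhere if neither is.

Filtering changes network contrast only slightly in ABIDE I, but my faster sampling means I must measure its effect here. I'll calculate the pipeline gaps before and after matching, and judge robustness from the matched estimates.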